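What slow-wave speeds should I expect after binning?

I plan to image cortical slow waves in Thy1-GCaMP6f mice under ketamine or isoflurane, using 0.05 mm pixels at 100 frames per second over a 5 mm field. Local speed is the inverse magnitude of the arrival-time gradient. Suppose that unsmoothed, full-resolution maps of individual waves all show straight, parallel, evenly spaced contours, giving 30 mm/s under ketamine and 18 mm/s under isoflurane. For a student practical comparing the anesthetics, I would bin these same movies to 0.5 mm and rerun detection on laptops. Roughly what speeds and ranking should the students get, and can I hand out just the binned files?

We should first ask whether 30 and 18 mm/s could be products of the fine sampling, because then binning would change them. Noise in arrival times inflates local gradients and makes waves look slow, so averaging can raise the apparent speed. Winding fronts can behave similarly when coarse pixels erase their detours. If either effect differed between anesthetics, we could even lose the ranking.

But both would show up as ragged, curved or unevenly spaced contours, and ours are straight, parallel and evenly spaced. Smoothing or averaging across waves could manufacture that regularity, except that these are unsmoothed maps of individual events. We are therefore dealing with arrival times that form a plane, and averaging a plane over square blocks leaves its slope unchanged.

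Next we can check whether the coarser grid still samples that slope adequately. We retain ten bins across the field. Along the direction of travel, neighbors differ by about 17 ms under ketamine and 28 ms under isoflurane, and the full crossings take about 17 and 28 frames. Rounding to whole frames would make local estimates jumpy, but our original pixels were separated by only 2 to 3 ms. Detection that resolved clean gradients there should have no trouble with delays ten times longer.

Binning also blends signals arriving at slightly different moments, broadening each rise by at most a few tens of milliseconds. That might shift the detected onset, as the kinetics of GCaMP6f do, but a uniform wave gets the same shift in every bin, and it cancels when we take the gradient.

The students should get about 30 mm/s under ketamine and 18 mm/s under isoflurane, with ketamine roughly 1.7 times faster. Given the maps described, we can be quite sure of that, and can hand out just the binned files.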